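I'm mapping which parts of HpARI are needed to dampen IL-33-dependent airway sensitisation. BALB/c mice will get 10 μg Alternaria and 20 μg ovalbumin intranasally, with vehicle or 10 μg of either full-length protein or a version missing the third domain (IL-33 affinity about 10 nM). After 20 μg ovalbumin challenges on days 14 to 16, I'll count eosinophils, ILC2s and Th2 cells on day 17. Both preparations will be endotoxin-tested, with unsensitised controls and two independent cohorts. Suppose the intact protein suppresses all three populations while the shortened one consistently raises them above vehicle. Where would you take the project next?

What strikes me is that simply losing function should return the counts to vehicle levels. Exceeding vehicle means the shortened protein does something, and it still binds IL-33. At roughly 10 μM in the instilled droplet, it is far above its 10 nM affinity even after substantial dilution. Released IL-33 normally loses activity quickly through oxidation, so a binder that protects it without blocking its receptor, ST2, could prolong signalling.

Could the truncation instead make Alternaria more potent? It would need to alter the extract's activity substantially, in a way the intact protein either lacks or masks. That is possible, but nothing here suggests an allergen interaction, whereas IL-33 binding is established. I rank it well below cytokine stabilisation.

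What else differs between groups? Equal masses give roughly 1.5 times as many truncated molecules, which could change the size of an effect but hardly explains its reversal. Both treatments also add foreign protein that vehicle lacks, and suppression by intact HpARI could hide a shared adjuvant effect. Still, endotoxin is checked, and a little extra protein is unlikely to add much to an adjuvant as strong as Alternaria.

I would take the reversal as real and test whether the first two domains preserve active IL-33 while the third is needed to block ST2. First, I would incubate reduced IL-33 alone or with each protein, then measure remaining activity over several hours on ST2-responsive cells, alongside binding of each complex to ST2. I expect the truncated complex to bind the receptor and stay active longer. Next, I would give recombinant IL-33 with each protein intranasally, including protein-only controls, which also takes the allergen out of the comparison. Finally, I would check that ST2 blockade abolishes the enhancement, and follow airway IL-33 over the first day using western blots and bioactivity, since bound HpARI can mask ELISA epitopes.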